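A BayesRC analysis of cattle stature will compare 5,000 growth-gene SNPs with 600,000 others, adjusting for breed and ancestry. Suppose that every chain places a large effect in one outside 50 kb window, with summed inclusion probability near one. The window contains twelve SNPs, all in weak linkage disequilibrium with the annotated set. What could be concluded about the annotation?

Population structure is the customary concern, but the model already adjusts for it. The case also resembles one in which a large category collects credit belonging to a small one. That requires signals that are difficult to locate, and correlated substitutes to receive them. Under those conditions, BayesRC can fit hundreds or thousands of tiny effects outside a complete annotation, and their interpretation requires simulation on the analyst's own genotypes.

This effect, however, is large and well supported, and its window tracks the annotated SNPs too weakly to be a plausible substitute for them.

The ordinary reading therefore holds: this is good evidence of a locus that the annotation missed. Report the window and its summed probability, since linked SNPs share signal, and proceed to fine mapping.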